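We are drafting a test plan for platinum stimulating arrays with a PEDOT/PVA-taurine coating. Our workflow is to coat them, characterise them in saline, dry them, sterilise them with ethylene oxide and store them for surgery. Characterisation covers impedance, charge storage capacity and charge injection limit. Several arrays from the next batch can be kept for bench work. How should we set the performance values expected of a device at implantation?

The customary choice is to carry forward the fabrication values, but drying and ethylene oxide are likely to reduce the charge injection limit. Storage capacity can initially hold steady, so it cannot vouch for pulse performance. Build your specification on sterilised devices.

1. Soak the bench arrays for 24 hours in buffered saline and take all three measurements.
2. For the limit, deliver charge-balanced biphasic pulses at 100 microseconds per phase. Polarisation is the voltage ending the cathodic phase less the immediate access voltage. Find the current giving −0.6 V against Ag/AgCl, then calculate current × phase width ÷ geometric area.
3. Dry, sterilise, aerate and completely rehydrate those arrays, and test them identically. This is the essential measurement.
4. Average the sites on each array and calculate its after-to-before ratio. Derive expected values and tolerances from the second round.

Support for the drop is limited and its cause is unsettled, so include controls that are only dried and rehydrated. Once a device is implanted, check polarisation at the intended pulse width, since saline cannot establish tissue limits.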